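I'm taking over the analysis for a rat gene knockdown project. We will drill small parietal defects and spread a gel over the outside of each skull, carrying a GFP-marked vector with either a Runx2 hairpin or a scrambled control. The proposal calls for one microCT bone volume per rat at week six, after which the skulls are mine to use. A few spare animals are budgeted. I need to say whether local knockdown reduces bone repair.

My first question is whether the vector reaches the cells that build the bone. A skull defect can gain bone on top, at the cut edge and underneath, next to the dura. Our gel goes on top.

With a mouse Cre driver that misses a major bone-forming site, pooled microCT can overlook a real loss at the other sites. I don't know whether that carries over to a vector in rats, so I'll map our coverage before relying on one volume.

First, I'll section a few control defects and measure how much new bone lies at each of the three sites. I'll also look for GFP in injured spare rats given the same gel on the same schedule. If labeling covers the main bone-forming sites, the planned scan may be enough. If much of the bone grows where labeling is sparse, or I can't get a readable map, I'll work by site.

In that event, I'll prespecify new bone area at the targeted sites as the primary outcome. Both groups need the same vector dose and timing. At harvest I must keep both faces of the skull intact, so nobody should scrape the underside clean.

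After scanning, I'll decalcify, take 10 μm sagittal sections through the middle of each hole and stain with hematoxylin and eosin. The cement line, staining and collagen alignment will show me where old bone stops. Each rat then gets three separate new bone areas: above the old outer cortex, past the cut edge and below the old inner cortex. An outline confined to the hole would throw away the surface growth.

Finally, I'll compare knockdown with scrambled control within each site, judging the gene's role where the vector acts. Today's job is to reserve the spare rats for GFP mapping and add the harvest instructions to the protocol.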